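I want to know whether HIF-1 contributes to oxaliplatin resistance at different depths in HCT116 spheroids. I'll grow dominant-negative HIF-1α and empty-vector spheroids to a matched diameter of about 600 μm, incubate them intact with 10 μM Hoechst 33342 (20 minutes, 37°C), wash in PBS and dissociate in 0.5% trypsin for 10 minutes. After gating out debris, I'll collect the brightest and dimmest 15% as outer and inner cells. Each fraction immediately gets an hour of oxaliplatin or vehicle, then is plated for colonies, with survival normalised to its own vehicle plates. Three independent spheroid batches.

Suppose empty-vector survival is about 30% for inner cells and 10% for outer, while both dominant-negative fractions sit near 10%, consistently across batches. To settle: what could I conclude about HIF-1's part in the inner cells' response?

Let's start with what a colony tells us: one cell survived sorting and drug, then kept dividing. Because we dose after dissociation, inner and outer cells see the same oxaliplatin, so penetration cannot explain the gap. Normalising each fraction to its own vehicle also removes baseline differences from trypsin, sorting and poor plating of core cells.

What else could give 30% against 10%? Bright cells carry more Hoechst, which binds DNA and might sensitise them to platinum, an interaction that vehicle plates would miss. It would need to cut survival threefold. But if dye did that and HIF-1 played no part, we would see the gap in both lines. The dominant-negative fractions span the same staining extremes and survive equally, so dye is an unlikely explanation.

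Could dimness mean something other than depth? Hoechst can be pumped out, but efflux would have to scramble the steep gradient left by a 20-minute stain in a 600 μm spheroid, and do so differently in the two lines. That is unlikely with matched sizes, and similar staining profiles would confirm it.

Then there is reoxygenation. HIF-1α decays within minutes in air, so it will be largely gone during dosing. However, the proteins and cell-cycle state it established last for hours. Their fading would tend to shrink the difference, and we still see threefold.

So we can conclude that the inner cells' extra resistance depends on HIF-1 function, as far as the dominant-negative construct reports it. Blocking it removes essentially the whole advantage, from 30% to 10%, without changing outer-cell sensitivity. This is resistance acquired in the spheroid interior and carried out with the cells, independent of drug access. We haven't identified the downstream route, which could include slower cycling or reduced apoptosis, or shown that HIF-1 must be active during exposure.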